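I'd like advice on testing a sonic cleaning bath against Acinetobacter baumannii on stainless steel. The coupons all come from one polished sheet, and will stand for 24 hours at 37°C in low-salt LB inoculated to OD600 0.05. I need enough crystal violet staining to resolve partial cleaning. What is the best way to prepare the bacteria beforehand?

Uneven surface finish is the usual suspect, but a single polished sheet largely takes care of it. I would attend to the unspecified growth period, since equal numbers of cells need not be equally ready to perform. Cancer researchers meet this when B16F10 melanoma cells from overcrowded dishes give small or missing tumours despite excellent viability.

For you, the dish is the starter tube. Shaking it by habit could leave so little film that gentle and thorough cleaning become indistinguishable. On glass, static starters of this species yield much more 24-hour biofilm than shaken ones at equal OD. Steel may behave similarly, but needs checking.

Make your first choice a fresh colony left unshaken in broth for about 24 hours at 37°C, mixed only when you dilute it. Pilot that against shaken starters of the same age, with three independent cultures each and sterile coupons as blanks. Keep it if the steel stains more strongly.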